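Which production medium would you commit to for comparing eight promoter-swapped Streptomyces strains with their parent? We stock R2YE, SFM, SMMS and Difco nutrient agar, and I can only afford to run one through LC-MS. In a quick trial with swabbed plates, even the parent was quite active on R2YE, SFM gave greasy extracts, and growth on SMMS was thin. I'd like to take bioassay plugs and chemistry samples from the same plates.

I'd commit to R2YE, since it already gives you growth and production. A modestly active parent is a useful baseline, and LC-MS can resolve increases that zones cannot. The medium's main drawback is the sucrose and salts, which you can manage during sample preparation.

1. Pour 25 mL plates from one batch and spread equal spore numbers, because swabbing gives variable lawns. Dense lawns can also switch the parent on, probably through starvation, and mask gains in your strains.
2. That density effect may not hold for every strain, so pilot the parent by bioassay at 10³, 10⁴ and 10⁵ spores per plate on days 2, 3, 5 and 7. Choose a density and harvest day giving reproducible growth but small parent zones.
3. Grow at least three independent replicates per strain, with uninoculated plates as blanks.
4. Cut neighbouring 6 mm plugs for bioassay and chemistry from similarly covered areas, away from the edge. Freeze spares, and assay blank plugs too.
5. Extract with ethyl acetate if your compound partitions into it, leaving most sucrose behind. Otherwise, use methanol with solid-phase cleanup. Divert the first minute or so of each run to waste.
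6. Randomise injections, include pooled QCs, and check by dilution that the strongest samples are in the linear range.

If all the zones are large, compare twofold extract dilutions. I'd switch to Difco nutrient agar only if you mainly need an obvious bioassay difference and a trial shows good growth with a quieter parent. SFM's lipids and the thin growth on SMMS make both poorer bets.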